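When a treatment alters two processes that both influence a measurement, comparing treated with untreated samples credits everything to the process we meant to alter.

Plant biologists, for example, dose Arabidopsis buds repeatedly with potassium iodide to remove hydrogen peroxide. For unknown reasons, the superoxide signal then rises in the petals. A change in cell shape could come from either oxidant, so each needs its own stain. A reagent's intended action need not be its only one.

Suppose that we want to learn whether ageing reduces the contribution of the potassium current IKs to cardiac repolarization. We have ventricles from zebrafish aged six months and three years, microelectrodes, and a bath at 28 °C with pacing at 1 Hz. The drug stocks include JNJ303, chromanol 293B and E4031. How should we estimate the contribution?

The obvious method subtracts a baseline from a drug response, and so absorbs whatever else the drug does. Here the mammalian IKs blocker JNJ303 corresponds to iodide, and action potential duration to cell shape, although only the logic is shared. Any lengthening by another route would inflate IKs, and an age difference in that route could pass for loss of the current.

JNJ303 barely blocks zebrafish Kv7.1/KCNE1, the IKs channel, with an IC50 above 100 µM. Yet 10 µM lengthens duration at 80% repolarization (APD80) by about 16%, probably through an unidentified target.

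Use 100 µM chromanol, which does block the fish channel, with time-matched controls at both ages. Check that it lengthens late repolarization, APD80 − APD25. Then block the other repolarizing current, IKr, with 10 µM E4031 for 30 minutes, and check that chromanol's effect grows. JNJ303 detectably does neither. Compare ages in terms of IKs only where both checks support it.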